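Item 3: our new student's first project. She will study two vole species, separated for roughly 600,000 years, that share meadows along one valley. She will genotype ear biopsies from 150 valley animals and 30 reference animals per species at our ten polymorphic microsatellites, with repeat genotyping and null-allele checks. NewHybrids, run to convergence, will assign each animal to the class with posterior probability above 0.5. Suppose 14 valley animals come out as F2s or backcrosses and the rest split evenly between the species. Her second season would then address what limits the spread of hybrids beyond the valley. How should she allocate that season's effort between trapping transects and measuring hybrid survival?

Either use of her season assumes that those 14 animals are hybrids. Repeat genotyping and null-allele checks make scoring artefacts unlikely, and convergence shows that the calculation is stable. None of these establishes that ten loci can distinguish backcrosses from unusual pure animals.

With ten fully diagnostic loci, the distinction would be fairly easy. Yours are described only as polymorphic, and species separated for 600,000 years can share microsatellite alleles through both ancestry and recurrent mutation. The valley animals may also differ from the references for reasons other than hybridisation. Thirty animals per species will miss some rarer alleles, and if they were trapped elsewhere, local frequencies may differ too. A pure valley vole carrying a few alleles commoner in the other species can then look like a backcross, especially when a posterior just above 0.5 is enough. Misassigning about 9% of pure animals would produce your entire result, and nothing described excludes that rate.

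The classes themselves add to the doubt. You would have 14 later-generation hybrids and no F1s, although both parental species are common in the same meadows and F1s are usually the easiest hybrids to recognise. Rare or past crosses followed by successful breeding could leave that pattern, but so could two species that never interbreed and have overlapping allele frequencies. In that case, transects would map classification error, and the survival study would compare pure voles with other pure voles.

There is a substantial risk that she would spend a season explaining the limits of hybrids that are not there, so I would not allocate it yet. Have her first type the existing biopsies at genome-wide SNPs, including the 14 candidates, apparently pure valley animals of each species and the references. Recent hybrids will be heterozygous at many species-diagnostic sites, whereas misassigned animals will not. Whether the second season should be about hybrid spread at all depends on that result.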